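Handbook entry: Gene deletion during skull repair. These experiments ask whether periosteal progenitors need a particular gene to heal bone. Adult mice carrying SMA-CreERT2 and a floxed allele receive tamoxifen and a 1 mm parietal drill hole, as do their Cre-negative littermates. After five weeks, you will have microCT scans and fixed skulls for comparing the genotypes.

1. Map recombination in injured reporter mice on your deletion tamoxifen schedule, because dosing affects which cells recombine.
2. On central sagittal sections, trace new bone separately at the outer surface, leading edge and dural surface. Roughly 60% forms on the dural side, which this driver barely reaches, so pooled microCT can miss a real loss.
3. Compare genotypes at each labeled site as your prespecified primary test, since losses should concentrate there.
4. Use dural bone as an internal comparison only, because its cells mostly retain the gene.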